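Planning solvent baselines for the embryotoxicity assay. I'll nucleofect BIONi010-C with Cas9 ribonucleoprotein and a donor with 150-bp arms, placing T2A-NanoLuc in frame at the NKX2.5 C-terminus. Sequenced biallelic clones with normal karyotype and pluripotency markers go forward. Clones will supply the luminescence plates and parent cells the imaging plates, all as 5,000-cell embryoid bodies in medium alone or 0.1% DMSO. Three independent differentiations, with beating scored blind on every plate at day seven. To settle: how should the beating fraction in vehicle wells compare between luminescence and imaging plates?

My two plate types contain different cells, so I need to ask whether making the reporter changes cardiac differentiation. NKX2.5 is dosage sensitive, and both alleles will carry the insert. T2A leaves a short peptide on the C-terminus, and incomplete skipping produces some NanoLuc fusion protein. Karyotype and pluripotency markers wouldn't reveal a functional defect. However, the coding sequence, homeodomain and native promoter are retained. To change a yes-or-no beating score, the tag would need a severe effect, and early cardiomyocytes can contract even with substantially impaired NKX2.5. That makes it an unlikely problem here.

I also wonder about cloning itself. Day seven is fairly close to beating onset, so a clone lagging by a day could score lower. That can happen in an individual clone, but I have no reason to expect a consistent delay across clones from the same parent, aggregated at the same cell number. Scoring every plate will expose an outlier, which would lag in medium alone too. DMSO at 0.1% is generally tolerated and is shared by both plate types.

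I expect about the same beating fraction in vehicle wells on luminescence and imaging plates, each close to its medium-only baseline, with most embryoid bodies beating if differentiation is working well. I'd use the same acceptance threshold for both, score beating before adding luciferase reagents, and normalize treatments to their own plate's vehicle wells.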